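Chromatin immunoprecipitation is meant to map where a protein sits on DNA, by pulling it out with an antibody. It can overlook sites near the starts of genes, possibly because the machinery there gets in the way. A second study on that principle tends to overlook them too, so direct targets are confidently called indirect. In general, confirmation is weak wherever it repeats the vulnerable step.

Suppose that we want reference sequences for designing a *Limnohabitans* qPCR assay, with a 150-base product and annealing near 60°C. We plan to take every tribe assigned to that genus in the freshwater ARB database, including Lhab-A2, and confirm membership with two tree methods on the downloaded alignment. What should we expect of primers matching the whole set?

Both confirmations depend on one prior step, so its errors can pass through both unchallenged.

| Binding map | Primer design |
|---|---|
| Antibody capture | Supplied alignment and labels |
| Second study | Second tree method |
| Direct targets called indirect | Relatives called *Limnohabitans* |

The trees may agree, while the primers risk amplifying outside the genus and inflating its abundance. The analogy can't tell us which references are wrong. That is a particular fact: Lhab-A2 appears to contain a true *Limnohabitans* lineage, LimD, and another related to *Polaromonas*.

Curation therefore doesn't establish genus membership. Before designing anything, add near-full-length cultured references from all surrounding genera, including *Polaromonas*, *Rhodoferax* and *Curvibacter*. Strip the gaps and realign the entire set. Compare trees from full-length and trimmed sequences, and use as targets only those that consistently group with *Limnohabitans*. Put the *Polaromonas*-related part of Lhab-A2 among the sequences that the primers must not match.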